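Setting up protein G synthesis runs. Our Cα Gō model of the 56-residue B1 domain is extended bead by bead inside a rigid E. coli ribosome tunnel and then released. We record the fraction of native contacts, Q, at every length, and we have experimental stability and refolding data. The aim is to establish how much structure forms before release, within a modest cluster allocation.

1. Fit the contact energy to the measured folding free energy, because overstabilized chains can lodge in the tunnel partly folded.

2. Start with an interval of real time per residue × (simulated refolding time / experimental refolding time), which preserves relative rates.

3. Time the escape of released chains, and distrust intervals far below that time. Each new bead needs the chain to move outward. Hurried growth can artificially raise Q, apparently by packing beads together, even if the domain folds only after release.

4. Run 30 to 50 independent trajectories at your interval and at one ten times longer, and compare mean Q with its uncertainty at every length. Adopt the shortest interval that matches its slower reference. This is the deciding step, because evidence for the effect is limited and no universal threshold is known.

5. If the faster profile is higher, slow down and compare again. Retest before any later speedup, since a factor of ten can introduce bias.

6. Partly fold chains in the tunnel with stronger contacts, then restore the fitted energy. Quick melting indicates that low Q reflects instability.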